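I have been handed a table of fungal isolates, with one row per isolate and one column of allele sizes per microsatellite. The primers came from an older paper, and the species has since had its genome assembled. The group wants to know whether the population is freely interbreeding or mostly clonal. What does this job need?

I should align the primers to the assembly and keep one marker from each overlapping or adjacent group, favouring clean scoring. Different names do not guarantee different loci. The ten *Lecanosticta acicola* markers reduce to eight at most, because MD1 contains MD11 and MD6 runs into MD10. Shared DNA is inherited as a unit, so it could lift my r̄d despite free interbreeding, and discarding clones would not cure that. Only after pruning will I assign genotypes, clone-correct and run 999 permutations. Then I will repeat with the alternative markers.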